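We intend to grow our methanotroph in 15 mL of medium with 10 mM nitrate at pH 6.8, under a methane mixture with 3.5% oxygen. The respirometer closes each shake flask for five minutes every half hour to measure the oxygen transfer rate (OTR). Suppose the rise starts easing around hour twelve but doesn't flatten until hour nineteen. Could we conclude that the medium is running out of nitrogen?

That inference assumes that the other supplies hold steady, and one of yours is small enough for the culture to pull down. Where a flow is driven by the level in a modest reservoir, drawing harder reduces the driving force. The resulting slowdown can resemble the exhaustion of something else.

Your reservoir is headspace oxygen, which dips whenever the valves shut and declines further as the cells multiply. This probably softens the approach to oxygen limitation, perhaps together with the cells' own oxygen affinity. You could end up reformulating a perfectly adequate medium.

So the shape alone wouldn't support your conclusion. At a few percent oxygen, a bend lasting hours is the expected way to reach the transfer plateau, whereas air normally gives a corner. Gas ratios won't decide it either, since both shortages can raise the oxygen consumed per methane. Run flasks with 10 and 20 mM nitrate at the same fill, alongside 5 and 20 mL fills of the original medium. Transfer limitation should make larger fills slow earlier and plateau lower. Blame nitrogen only if changing the nitrate moves the bend.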